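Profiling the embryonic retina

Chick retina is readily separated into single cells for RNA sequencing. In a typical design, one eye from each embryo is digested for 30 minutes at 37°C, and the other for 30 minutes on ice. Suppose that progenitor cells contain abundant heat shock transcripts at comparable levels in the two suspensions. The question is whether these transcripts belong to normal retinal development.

Both suspensions contain cells that stayed alive throughout digestion. Cooling reduces transcription, yet heat shock and cold-specific genes can still be induced, so agreement cannot establish native expression. How much this affects retina is uncertain. To find out, supply 10 mM 4-thiouridine during each digestion in darkness, alkylate with iodoacetamide, and measure T-to-C conversions against an unlabeled preparation. Label intact embryos equally long and homogenize their retinas directly. Genes strongly labeled only during digestion point to the procedure, while those strongly labeled in embryos as well may simply be renewed rapidly.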